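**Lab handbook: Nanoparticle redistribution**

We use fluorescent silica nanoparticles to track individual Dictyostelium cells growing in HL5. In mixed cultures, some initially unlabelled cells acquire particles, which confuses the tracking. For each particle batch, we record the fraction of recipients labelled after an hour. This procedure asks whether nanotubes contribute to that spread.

Dictyostelium can make nanotubes despite F-actin disruption, perhaps by relying on microtubules. They occur in 5 µM latrunculin A and become some 25 times commoner in 10 µM latrunculin B, so neither provides a tube-free baseline.

1. **Use 50 µM cytochalasin D for the baseline.** It should leave no visible tubes.
2. **Also prepare vehicle, 10 µM latrunculin B, and a two-drug dish, with matched DMSO.** Natural tubes are scarce, so induced ones provide the real test of detection and suppression.
3. **Incubate for 20–60 minutes at 22 °C, then collect live z-stacks in the drugs.** Washing reverses induction, and fixative breaks tubes.
4. **Inspect about 1,000 cells per treatment.** These doses have little validation, so require many tubes with latrunculin alone and virtually none in either cytochalasin dish.
5. **Subtract the baseline's labelled fraction from the vehicle fraction.** Record this as cytochalasin-sensitive spread, because reduced engulfment of loose particles could also explain it.
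6. **Film particles crossing a tube before naming the route.** Subtraction alone cannot identify it.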